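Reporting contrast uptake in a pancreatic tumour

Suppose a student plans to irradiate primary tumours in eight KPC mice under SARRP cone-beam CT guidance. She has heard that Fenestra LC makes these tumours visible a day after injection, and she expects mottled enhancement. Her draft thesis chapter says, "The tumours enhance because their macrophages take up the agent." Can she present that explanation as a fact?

Rewrite the sentence so that it reports the accumulation and leaves the cause open. Fenestra LC does accumulate in these tumours, but why they retain it is unknown. Collection in macrophage-rich areas is one possibility. The agent might also bind directly, gather where vessels are leakier, or lodge in non-malignant pancreas trapped within the mass. A bright patch on CT cannot distinguish among these.

The procedure works without a settled mechanism, and the chapter should describe it fully.

First, administer the agent intravenously about 24 hours before imaging, taking the supplier's dose as a starting point. The interval is essential, because a one-hour image displays vessels without clearly delimiting the tumour.

Second, acquire the scan. Suitable settings are 60 kV, 0.8 mA and 1440 projections, for an imaging dose near 6 cGy.

Third, locate the irregularly enhanced mass, using anatomical shape and position to tell it from the enhanced liver and spleen.

Fourth, delineate all of it, including the faint regions. Tumour tissue can be as dim as kidney or as bright as liver, so thresholding risks cutting some away. It is unsafe to assume that fibrotic, poorly perfused tissue will enhance, or that every bright spot is malignant.

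Fifth, assess residual contrast before another injection. The mass can remain detectable for at least six days, by which point its rim is the brightest part.

Finally, verify targeting by staining for γH2A.X one hour after 4 Gy. The tumour should stain and the spared kidney should not. Sample the neighbouring duodenum too, since it can also receive radiation.

The student should therefore replace her claim with this wording: "Fenestra LC accumulates in primary KPC tumours by an unknown mechanism, producing heterogeneous enhancement at 24 hours. Contours will enclose the whole mass regardless of local brightness."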